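A mat of polyvinyl alcohol nanofibers comes out of acid vapour and goes into water for a wash. The fibers emerge looking fine, but the peptide blended in to help cells grip has leached away. Soaking first in strong alkali retains it, for reasons that nobody yet knows.

Now think of bacteria treated with EDTA so that a fluorescent protein can reach their walls. The cells are still there, but some species no longer label, possibly because their binding sites have been stripped off. The chemistry differs, but the pattern is shared: after a helpful-sounding step, the bulk remains and a surface property has vanished.

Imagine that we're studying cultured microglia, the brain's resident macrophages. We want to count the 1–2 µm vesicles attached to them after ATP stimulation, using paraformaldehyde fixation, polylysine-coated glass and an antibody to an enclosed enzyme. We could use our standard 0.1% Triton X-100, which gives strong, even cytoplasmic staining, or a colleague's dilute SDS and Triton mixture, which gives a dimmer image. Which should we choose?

Notice that our quarry sits on the outside, fully exposed to a treatment aimed at the inside. Whatever is held least firmly there is liable to go first. The microglia are our fibers, the vesicles our peptide, and detergent our EDTA. The brighter image could well give the lower count, and we'd underrate secretion. We have no equivalent of the alkali trick, so we must limit exposure.

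For microglia this is a suspicion, but on fixed J774A.1 macrophages, 0.01% SDS plus 0.004% Triton is enough to detach vesicles. Take the dilute route, starting at 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, with one gentle wash. To settle it, count by transmitted light before and after each protocol, and verify internal signal against controls. Macrophages can lose half even with the mild treatment, so regard stained counts as a floor.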